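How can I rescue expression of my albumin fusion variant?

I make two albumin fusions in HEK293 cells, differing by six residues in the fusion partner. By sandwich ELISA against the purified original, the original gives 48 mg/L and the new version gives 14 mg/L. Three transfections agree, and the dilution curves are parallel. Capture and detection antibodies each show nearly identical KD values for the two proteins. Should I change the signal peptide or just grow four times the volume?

Hold off on both, because you may already have the protein. Your KD values describe one antibody meeting free antigen. In the ELISA, the detector meets captured antigen, whose shape or accessibility may differ between versions. The mechanism is uncertain, but the error can be as large as your gap, and a fixed proportional error keeps curves parallel.

1. Purify a little of the new version from the same HEK293 process, and quantify both proteins by A280 using their own extinction coefficients.
2. Titrate both in mock-transfected supernatant on one plate, fit four-parameter logistic curves, and confirm parallelism.
3. Read the new protein off the original's curve. Divide apparent by known concentration to get r.
4. If r is stable across dilutions, your real titre is 14/r mg/L. Otherwise, remeasure against the new protein's curve.
5. Use matched standards from now on, and verify spike recovery at about five levels on several days.

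For a quick look, compare the supernatants by stained-gel densitometry, provided your medium is albumin-free. Change the construct or volume only if the shortfall persists.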